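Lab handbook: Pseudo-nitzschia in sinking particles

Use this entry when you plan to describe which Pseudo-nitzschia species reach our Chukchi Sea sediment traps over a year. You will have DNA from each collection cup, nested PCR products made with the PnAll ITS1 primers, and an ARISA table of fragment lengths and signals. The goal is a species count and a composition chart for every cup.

In Alaskan seawater and sea ice, this assay also amplifies Fragilariopsis oceanica. Counting its common 190 bp peak adds a false species and shrinks every Pseudo-nitzschia proportion. That knowledge comes from summer and fall, and trap material or other seasons may differ, so check for the peak in every cup.

1. Calibrate sizes against sequenced products, because raw readings can be about 4 bp short. Keep 1 bp resolution, since several species lie close together.

2. Sequence the common peaks. A product within the expected size range can belong to another genus.

3. Assign P. pungens at 142 bp, P. obtusa at 147, P. seriata at 150 and 151, P. delicatissima at 168, P. arctica at 178 and P. granii at 180. Combine the two P. seriata peaks, because they are genotypes of one species. Size alone cannot exclude P. australis at 150 bp.

4. Assign 190 bp to F. oceanica and never count it as Pseudo-nitzschia. This matters most, because in a cup with one true species it would double richness.

5. Leave other sizes unassigned, even to genus. They could be relatives or real Pseudo-nitzschia, so omitting them may undercount the genus.

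6. First try a calculation restricted to confirmed targets. Richness is the number of confirmed species, and each proportion is that species' signal divided by the summed signal of confirmed species. This keeps the other peaks out of the denominator as well as the count.

7. Recalculate with all peaks and compare the values and seasonal trends. A changing non-target share could look like a change within the genus. If the results barely move, the choice does not affect your conclusions.

8. Mark the chart from step 6 as covering confirmed species only. Beneath each cup, enter F. oceanica and unassigned peaks as two separate shares of total signal, so readers can see what was set aside.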